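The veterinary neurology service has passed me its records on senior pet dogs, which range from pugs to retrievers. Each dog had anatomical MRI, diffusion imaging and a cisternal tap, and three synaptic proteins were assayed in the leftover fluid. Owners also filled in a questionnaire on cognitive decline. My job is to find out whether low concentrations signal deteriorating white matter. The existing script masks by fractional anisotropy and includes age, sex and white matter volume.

These dogs will have very different ventricles, given their breeds and ages. A dog with large ones might have more dilute protein and also more fluid in its white matter voxels, pushing diffusivity up. That would resemble deterioration, and it could get past both the mask and the white matter covariate.

I need total ventricular and intracranial volumes. Skulls vary enormously here, so I will regress ventricular on intracranial volume and use the standardized residual, V. After plotting V against the proteins and diffusivity, I will run the script with and without it on the same dogs. Each of the three proteins gets its own comparison in each region.

I will record both slopes, their confidence intervals and 1 − (new slope / old slope), then repeat without the cognitively affected dogs.

If a slope holds, I can call it independent of ventricular size. If it largely disappears, I can say only that I cannot separate it from enlargement, which may include real atrophy. I am borrowing this reasoning from limited human evidence, so I will also try eroded masks to probe contamination.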